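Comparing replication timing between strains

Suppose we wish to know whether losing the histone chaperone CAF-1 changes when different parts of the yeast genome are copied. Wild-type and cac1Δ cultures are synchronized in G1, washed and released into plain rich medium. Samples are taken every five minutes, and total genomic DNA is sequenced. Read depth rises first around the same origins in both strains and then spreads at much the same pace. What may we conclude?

We may conclude that replication timing is roughly normal in the mutant. Such comparisons can mislead when cells are released into EdU, because a dose that wild type tolerates can trigger the checkpoint and hinder S phase in cac1Δ. Maturation time courses therefore use an isotope shift and CsCl gradients for both strains. These cultures, however, received no analogue, so that stress cannot arise. Divide each normalized coverage profile by its strain's G1 profile, scale by bulk DNA content, and compare the times at which each locus is half replicated.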